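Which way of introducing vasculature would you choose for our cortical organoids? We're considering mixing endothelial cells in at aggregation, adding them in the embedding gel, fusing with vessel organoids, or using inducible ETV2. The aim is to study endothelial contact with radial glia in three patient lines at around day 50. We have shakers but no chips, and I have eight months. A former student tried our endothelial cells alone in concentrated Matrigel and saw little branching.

I'd fuse them with vessel organoids made from one control line, ideally fluorescently labelled. That lets the cortex pattern normally, supplies pericytes, and keeps the vascular genotype constant across your patient lines. Shakers are enough.

At around cortical day 20 to 25, pair each organoid with a day 10 to 15 vessel organoid in a low-attachment U-bottom well for two days. Embed in Matrigel, keep static for a few days, then shake gently with about 20 ng/mL VEGF. Include unfused controls in the same medium, since VEGF also affects neural progenitors.

Spend three months on a one-line pilot, checking invasion two weeks after fusion, then run three overlapping batches of all lines alongside controls. At day 50, stain thick sections for CD31, SOX2 and nestin, and measure contact per vessel length, as invasion will be uneven.

Pilot the embedding gel alongside, and switch if it gives enough contact, since it's less work. Your student's result doesn't rule it out: the gel is a temporary carrier, delivering cells to the organoid surface as it degrades, where they can form networks and grow inward. Embed on day 8 with 50,000 endothelial cells in 25 µL of 80% Geltrex and feed with 50 ng/mL VEGF. Around 60%, branching improves but droplets break easily. Matrigel may differ, so check droplet survival and ingrowth with shaken organoids. If networks are poor, try adding pericytes in a fibrin and Matrigel blend, though vessels may stay superficial.

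Mixing at aggregation is simplest, but the cells often segregate or dwindle by day 50. Inducible ETV2 gives better internal coverage, but I'd choose it only if you have a validated line, since engineering could take half your time.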